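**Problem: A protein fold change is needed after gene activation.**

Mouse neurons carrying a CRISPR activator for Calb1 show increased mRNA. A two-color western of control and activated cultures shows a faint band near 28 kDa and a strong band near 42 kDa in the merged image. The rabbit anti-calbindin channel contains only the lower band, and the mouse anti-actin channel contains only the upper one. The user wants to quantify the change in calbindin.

**Solution:** The strong band belongs to the actin channel, leaving calbindin with a single band. Proceed normally. Within the linear range, divide background-subtracted calbindin by actin, then by the mean control ratio.

Extra care is needed when one antibody detects several bands. After Cnr1 activation, Immunogenes anti-CB1 can show its faint ~45 kDa band rising two- to fivefold beside an unchanged, dominant ~33 kDa band. Despite knockout validation, the dominant band or the sum then obscures the gain. Reports across labs are inconsistent, so test bands individually whenever several appear.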